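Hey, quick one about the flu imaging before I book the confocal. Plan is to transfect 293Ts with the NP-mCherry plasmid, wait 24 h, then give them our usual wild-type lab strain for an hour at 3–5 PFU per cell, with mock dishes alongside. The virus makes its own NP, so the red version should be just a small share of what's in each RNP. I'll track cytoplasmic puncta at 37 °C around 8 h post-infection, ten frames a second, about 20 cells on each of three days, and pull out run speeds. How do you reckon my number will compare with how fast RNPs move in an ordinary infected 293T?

Let's start with what the camera sees. A trackable red spot at 8 h is most likely several RNPs travelling together on a Rab11-positive membrane carrier. Its speed during a run is set mainly by the microtubule motors pulling it, so we need to ask whether our label changes that transport or lights up something else.

First, the tagged share may be larger than we think, because the plasmid has a 24 h head start. Still, viral NP is made abundantly by 8 h, and a few extra nanometres of mCherry add very little load to a carrier of that size. To shift run speed appreciably, the tag would have to disrupt motor recruitment or the infection itself. That is plausible in the brightest cells, where we would expect fewer or later puncta, but unlikely at modest expression. We can choose dimmer cells and check that speed doesn't trend with brightness.

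Second, could we get spots with no RNPs in them? NP binds cellular RNA and self-associates, and mCherry can persist in lysosomes, which also move. If those made up most of our tracks, we should see similar moving puncta in the mock dishes. Numerous infection-dependent puncta would argue strongly against that, and a fixed dish showing overlap with viral RNA or Rab11 would confirm their identity.

Finally, ten frames a second gives us about 100 nm per frame at 1 µm/s, which is comfortable for tracking. We will miss very brief runs and those leaving the focal plane, but that should be a modest bias.

So I'd expect our number to be close to the run speed in an ordinary infected 293T, roughly 0.5–1.5 µm/s with occasional faster bursts. Book the confocal, and report it as the speed of RNP-containing puncta during directed runs, since an average including pauses will be much lower.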